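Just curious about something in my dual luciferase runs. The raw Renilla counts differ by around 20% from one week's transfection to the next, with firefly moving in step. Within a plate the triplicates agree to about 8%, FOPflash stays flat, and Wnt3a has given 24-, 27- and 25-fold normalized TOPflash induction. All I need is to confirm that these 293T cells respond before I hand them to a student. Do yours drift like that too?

A 20% shift in raw Renilla between weeks is entirely normal, and your cells clearly respond. Confluence, transfection efficiency and reagent age move both luciferases together, which is exactly what the normalization corrects. With 24- to 27-fold induction across three runs, tight triplicates and flat FOPflash, there is nothing more to test.

Go ahead and hand them over with your protocol, the Wnt3a lot and dose, and those numbers as a benchmark. Freeze a few vials at this passage too, so the student has a responsive stock to return to.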